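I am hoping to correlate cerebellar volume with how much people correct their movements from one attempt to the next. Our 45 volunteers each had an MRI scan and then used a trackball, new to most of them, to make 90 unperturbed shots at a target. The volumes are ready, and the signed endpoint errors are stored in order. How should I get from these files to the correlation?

Early errors with an unfamiliar device mainly reflect learning its mapping, so a whole-session rate could link anatomy to initial misjudgment instead of correction.

For each volunteer, compute a bisquare robust mean of the last ten errors and its 95% confidence interval. Extend backward one shot at a time through the session, and keep the window with the narrowest interval. Check that it looks flat and near zero. There, robustly regress error change (next minus current) on current error, with an intercept. Correlate the negated slope with volume, treating it as an index of correction.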